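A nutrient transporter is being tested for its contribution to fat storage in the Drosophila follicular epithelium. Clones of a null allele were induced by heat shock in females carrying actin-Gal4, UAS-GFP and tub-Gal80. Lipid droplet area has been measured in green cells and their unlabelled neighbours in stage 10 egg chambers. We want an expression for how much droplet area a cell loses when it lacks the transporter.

Simply subtracting the two means can underestimate the loss. From stage 6, non-mutant cells can turn green, probably because actin-Gal4 overwhelms Gal80. The evidence is one laboratory's unquantified observation, so measure the green fraction L in stage-matched, identically processed flies lacking FLP.

Let m be the true mutant fraction. If all mutants glow and other cells leak at rate L, the experimental green fraction is

G = m + (1 − m)L, so m = (G − L)/(1 − L).

The non-mutant share of green cells is f = 1 − m/G. If normal cells have droplet area A and mutants have A − D, green cells average

fA + (1 − f)(A − D) = A − (1 − f)D.

Dividing the measured loss by 1 − f therefore estimates D, though only roughly.

For a firm answer, score before stage 6 or, for stage 10, mark clones by loss of ubiquitin-driven nuclear RFP. Damage can erase markers and staining from healthy-looking cells, so dissect gently with needles, pipette only after fixation, seek twin spots, and check for false patches in ovaries that cannot form clones.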